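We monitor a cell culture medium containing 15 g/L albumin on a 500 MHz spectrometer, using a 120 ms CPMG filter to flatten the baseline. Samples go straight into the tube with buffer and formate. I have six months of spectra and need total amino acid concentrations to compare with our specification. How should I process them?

Integrals will read low because albumin binding removes signal, but under fast exchange it broadens peaks correspondingly. Measure each line's half-height width, subtract its protein-free width, and subtract formate's sample-minus-standard width. Multiply each visible concentration by approximately 1 + k × that excess in Hz.

The slope k is 0.567 at 600 MHz and 80 ms, so determine yours. Titrate 0–18 g/L albumin into about 6 mM TSP containing formate, then regress TSP's protein-free-to-observed area ratio against its shim-corrected broadening. Confirm the resulting estimates using methanol-extracted medium.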